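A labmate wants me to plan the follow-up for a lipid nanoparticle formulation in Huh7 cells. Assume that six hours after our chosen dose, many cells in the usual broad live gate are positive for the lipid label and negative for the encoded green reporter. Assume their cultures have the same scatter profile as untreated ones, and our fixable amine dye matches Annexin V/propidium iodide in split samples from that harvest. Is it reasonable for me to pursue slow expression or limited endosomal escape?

The key step is to read the scatter comparison and the paired stains before interpreting the dark cells, and here both are reassuring. I look there first because LNP-treated HeLa cells can include a low-forward-scatter, membrane-damaged group that takes up particles, shows almost no early reporter and partly evades eFluor 450. Something similar is conceivable in Huh7. But with unchanged scatter and an amine dye that agrees with Annexin V/propidium iodide at our dose and time, there is no hidden damaged group to subtract.

My analysis can stay ordinary: a broad cell gate, singlets, dye-negative events, and then lipid-label and reporter quadrants set from controls. I will express the label-positive, reporter-negative cells as a share of live cells.

Slow expression and limited escape are both fair hypotheses, though this one readout cannot choose between them. Later harvests, each with its own scatter and staining comparison, will show whether the dark fraction declines. I'll accept the six-hour gating and schedule that time course, followed by an escape assay if the cells stay dark.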